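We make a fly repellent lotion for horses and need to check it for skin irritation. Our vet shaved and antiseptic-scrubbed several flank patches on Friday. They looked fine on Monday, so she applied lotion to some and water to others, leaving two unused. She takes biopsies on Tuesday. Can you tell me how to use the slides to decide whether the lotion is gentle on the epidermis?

Ask her to sample the unused patches and some untouched flank as well. Friday's preparation may have left microscopic ulcers and inflammation that are still there on Tuesday, including at the water patches, although nothing shows outwardly.

Have the slides read blind, and hold the lotion responsible only for injury exceeding that in the same horse's prepared controls. If those controls are ulcerated, "no worse than water" cannot support a gentleness claim, since irritation could be hidden. You would then need a repeat, perhaps on gently clipped skin, after confirming by biopsy that clipping spares the epidermis.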